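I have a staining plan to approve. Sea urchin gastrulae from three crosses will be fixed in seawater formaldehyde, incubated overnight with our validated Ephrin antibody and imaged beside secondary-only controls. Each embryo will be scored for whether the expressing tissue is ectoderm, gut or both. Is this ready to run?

A membrane ligand seen after just one chemical treatment raises a familiar doubt, since preservation can discard delicate parts and make a distribution look narrower than it was. Indeed, I expect that here. Seawater formaldehyde loses the basal cytonemes, the fine projections holding most Ephrin signal. Anyone measuring the ligand's reach would come up as much as 15 µm short, and would need 20 minutes in PEM fixative instead.

But our score sheet asks only which tissue expresses it. The cell bodies of the correct tissue still stain after routine fixation, and losing their projections can't turn ectoderm into gut. No entry would change, so I'll approve the plan as written.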